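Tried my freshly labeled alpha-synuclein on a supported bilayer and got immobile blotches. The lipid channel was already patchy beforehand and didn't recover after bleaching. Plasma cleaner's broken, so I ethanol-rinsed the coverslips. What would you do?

I'd remake the bilayer on properly cleaned glass. It was patchy and immobile before the protein arrived, and ethanol alone rarely leaves glass hydrophilic enough for vesicles to fuse. The synuclein probably stuck to bare glass or unruptured vesicles.

Sonicate coverslips in warm 2% Hellmanex for 20 to 30 minutes, rinse, soak in 1 M KOH for 15 minutes with gloves and eye protection, and rinse extensively with ultrapure water. Water should sheet across them. Use them that day. Freshly cleaved mica, glued thinly to a coverslip, is a good fallback.

Add fresh, small vesicles at about 0.5 mg/mL in buffer with 150 mM NaCl for 30 minutes, above the lipids' transition temperature. Keep about 2 mm of liquid above the surface during washes so air never touches it. For anionic mixtures, use 2 mM calcium during fusion, removing it with EDTA and then buffer.

Add protein only once the lipid is uniform and a bleached spot recovers within a minute or two. Run plain DOPC alongside. If only that works, reduce anionic lipid to 20 to 30%.

Meanwhile, spin the synuclein at 100,000 g for 20 minutes and start around 100 nM. If blotches persist on a fluid bilayer, isolate monomer by size exclusion and dilute with unlabeled protein to check whether the dye drives clustering.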